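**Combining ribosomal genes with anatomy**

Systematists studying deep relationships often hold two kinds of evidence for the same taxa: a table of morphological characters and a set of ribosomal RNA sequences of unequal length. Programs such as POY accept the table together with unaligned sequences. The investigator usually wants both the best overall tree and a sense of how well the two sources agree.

Agreement means little if morphology has helped arrange the nucleotides. When whole fragments are aligned during the combined search, bases can shift toward the morphological tree and obscure real conflict, even when all changes cost the same.

The remedy is to align by secondary structure beforehand. Positions of clear homology are entered as prealigned, with gaps as a fifth state. Only ambiguous regions are optimized, each independently, and non-homologous helices occupy separate fragments.

Improved accuracy remains unproven, and morphology can still affect the optimized regions, so the result should be compared with a sequence-only tree.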